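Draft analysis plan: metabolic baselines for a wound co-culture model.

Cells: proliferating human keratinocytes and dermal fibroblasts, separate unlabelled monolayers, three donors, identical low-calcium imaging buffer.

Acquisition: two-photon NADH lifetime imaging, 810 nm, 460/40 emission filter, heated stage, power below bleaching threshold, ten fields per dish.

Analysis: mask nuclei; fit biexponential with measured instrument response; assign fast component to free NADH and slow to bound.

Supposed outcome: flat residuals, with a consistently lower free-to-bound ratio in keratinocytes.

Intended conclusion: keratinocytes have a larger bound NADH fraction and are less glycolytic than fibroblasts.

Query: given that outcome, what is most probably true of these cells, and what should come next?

The conclusion requires the collected photons to come mainly from NADH in both cell types. Shared buffer, controlled temperature and a measured instrument response remove several sources of bias, and the 440 to 480 nm filter rejects most flavin emission. Collagen second harmonic light would fall at 405 nm, also outside the band.

The excitation wavelength bothers me, though. NADH is a weak two-photon absorber even around 720 to 750 nm, and by 810 nm its excitation has fallen by something like an order of magnitude. Ordinarily minor fluorophores can then compete. Keratinocytes contain abundant keratin, which fluoresces in this band and remains excitable at 810 nm, whereas fibroblasts essentially lack it. Low calcium limits differentiation, but proliferating cells still make plenty of keratins 5 and 14. Masking nuclei retains exactly the compartment containing them.

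Would that move the ratio enough? Free NADH decays in about 0.4 ns and bound NADH in roughly 2 to 3 ns. Keratin, averaging somewhere around 1.5 ns, would mostly join the slow component. If the true amplitudes were 75 free to 25 bound, adding just 15 units of slow background would lower the ratio from 3 to about 1.9 with no metabolic change. At ordinary photon counts, two adjustable exponentials can absorb that mixture and leave flat residuals. Agreement across donors would not help, because every donor supplies the same bias.

I think the lower ratio most probably reflects keratin fluorescence in substantial part, although I cannot determine its share from this design. The keratinocytes could still be less glycolytic, but this outcome would not establish it.

Next I would reimage matched fields at about 740 nm alongside 810 nm, expecting the gap to shrink if keratin is responsible. Since keratin also contributes at 740 nm, I would measure lactate production per cell before ranking the two cell types by glycolysis.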